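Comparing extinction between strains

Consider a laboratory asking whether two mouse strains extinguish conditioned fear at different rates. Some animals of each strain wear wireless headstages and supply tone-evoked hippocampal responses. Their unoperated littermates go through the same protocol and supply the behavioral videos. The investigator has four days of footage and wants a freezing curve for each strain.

Standard video scoring suits this design. Freezing can become unscorable when a mouse rests heavy head-mounted equipment on the floor or wall, because that posture may mean either fear or rest. Here the videos come from littermates that carry nothing, so the difficulty cannot arise. Calibrate a motion threshold against hand-scored clips from both strains, apply one minimum bout duration throughout, and verify that immobility is low before the tones and increases during them. Plot percent freezing by tone block and compare the curves, treating each mouse as one replicate.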